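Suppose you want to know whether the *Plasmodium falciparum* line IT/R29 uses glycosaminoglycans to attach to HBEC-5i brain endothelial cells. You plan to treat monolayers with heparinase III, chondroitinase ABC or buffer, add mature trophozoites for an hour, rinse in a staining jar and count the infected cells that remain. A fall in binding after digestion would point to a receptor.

**1. Why might this plan miss a real receptor?**

IT/R29 forms rosettes, and its trophozoites bind HBEC-5i at close to background in an hour. The enzymes would have almost no binding to remove. Static overnight coculture from ring stage gives roughly eight times as much. Rosettes probably screen mature infected cells from the endothelium, although contact time, washing or the absence of human serum could also account for the gain.

**2. How would you get a baseline worth inhibiting?**

Grow HBEC-5i beyond 70% confluence in eight-well chamber slides. Suspend unpurified rings at 5% parasitemia and 1% hematocrit in supplemented DMEM-F12 with 10% fetal bovine serum. Add 500 µl per well and leave undisturbed overnight at 37°C in 5% CO₂.

Next morning, remove the chambers. Rest each slide face down on tube lids for 30 minutes in a 90-mm dish holding 10 ml of warm, bicarbonate-free RPMI at pH 7.2. Informal experience suggests that this gravity wash keeps cells that a jar would dislodge. Count ten fields, because bound cells cluster on occasional endothelial cells. A nonbinding control should clear, but retaining a strong binder such as FCR3-CSA doesn't prove that the wash is gentle enough.

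**3. What should you settle before using the enzymes?**

Results differ between labs, so confirm the advantage on untreated monolayers. Compare overnight rings with one-hour trophozoites using the same medium, the same gravity wash and no agitation, alongside binding and nonbinding controls.

If only the positive control binds, look for losses during washing before changing the endothelium or parasite line. If both starts bind similarly above background, keep the short assay under those conditions. If rings are clearly better, test the enzymes using overnight coculture.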